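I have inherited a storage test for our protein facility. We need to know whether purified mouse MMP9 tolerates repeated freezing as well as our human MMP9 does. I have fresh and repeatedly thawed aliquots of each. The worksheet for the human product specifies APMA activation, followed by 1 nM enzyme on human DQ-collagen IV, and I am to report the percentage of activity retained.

That worksheet could fail even my fresh mouse aliquot. Human MMP9 should brighten this collagen, but active mouse MMP9 reportedly stays at background at 1 nM, leaving me no reference rate. Since the evidence is thin, I will check with fresh enzyme on both collagen and gelatin. For the storage comparison, I will put both species on 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human and 1 nM mouse. After confirming that rates track concentration, I will express each thawed aliquot's blank-subtracted slope as a percentage of its fresh counterpart's.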